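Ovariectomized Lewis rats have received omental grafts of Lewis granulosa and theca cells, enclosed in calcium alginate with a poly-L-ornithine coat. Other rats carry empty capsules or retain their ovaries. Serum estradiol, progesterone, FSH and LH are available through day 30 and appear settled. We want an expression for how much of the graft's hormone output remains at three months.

Measure estradiol itself, weekly through day 90, because no other reading determines it. It can turn downward around day 40-60 despite constant progesterone, suppressed gonadotropins and intact, viable, barely fibrotic grafts. FSH, for instance, also responds to inhibin.

The treated mean concentration, T, is approximately background plus the graft's contribution. The empty-capsule mean, C, estimates background. With stable clearance, output is therefore proportional to T − C, and the fraction retained is

R = (T90 − C90)/(T30 − C30).

Extrapolating from the first month simply assumes that R equals one. Yet calcium gels behave differently across labs, for unexplained reasons. Estradiol can wane with coated omental capsules and persist for twelve weeks with uncoated subcutaneous beads, so R must come from your animals.

Now calculate R for progesterone. Luteinization would be expected to raise it, and general cell loss to lower it. If it stays near one while estradiol's falls, suspect the gel first, possibly its calcification. Strontium substitution can prevent both visible mineralization and the loss, but the evidence is sparse, so confirm this with otherwise identical strontium capsules.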